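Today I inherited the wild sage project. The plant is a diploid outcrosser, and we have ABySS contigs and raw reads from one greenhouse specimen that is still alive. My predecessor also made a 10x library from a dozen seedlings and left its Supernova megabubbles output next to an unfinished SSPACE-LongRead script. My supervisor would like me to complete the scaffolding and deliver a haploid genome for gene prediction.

Each seedling contributed two haplotypes to that library, and wherever Supernova phased a region, megabubbles wrote out both alternatives. Finishing the script could therefore plant alleles in my scaffolds as though they were paralogs. However good the ABySS contigs are, I'd anticipate spurious duplication in many or most complete BUSCOs, followed by inflated gene counts.

The biggest gain will come from requesting linked reads from the greenhouse plant alone and using one of its two pseudohap2 files. Re-exporting the seedlings is cheaper, but I have no evidence that it works.

An outcrosser's pseudo-haplotype may still carry haplotigs, so mine must pass three checks. Are few BUSCOs duplicated? Is the read depth free of a substantial half-depth peak? Is the length, counting scaffolds from 250 bp upward, near this plant's k-mer estimate? If the answers point to surplus alleles, I'll use Purge Haplotigs and ask again. Plants have real duplicates too, so copies backed by depth stay.

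Then I'll scaffold and rerun BUSCO to see whether anything doubled.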